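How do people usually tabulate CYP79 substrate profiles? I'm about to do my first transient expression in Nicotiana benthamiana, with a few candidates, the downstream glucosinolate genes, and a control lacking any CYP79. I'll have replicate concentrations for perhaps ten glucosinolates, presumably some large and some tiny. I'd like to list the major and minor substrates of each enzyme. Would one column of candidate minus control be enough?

That column will work for the large peaks, but it can lose your minor substrates. The control makes traces of some glucosinolates, and those can vanish when an active CYP79 is present. Benzyl glucosinolate made with the aliphatic core pathway drops below detection with CYP79D2, and 2-methylpropyl glucosinolate made with the aromatic pathway does so with CYP79A2. You could be deducting something that is no longer in the leaf, and undercounting by as much as the entire background.

Before infiltrating, add another control: an active CYP79 that doesn't use the amino acid you are judging. CYP79D2 suits phenylalanine questions and CYP79A2 suits leucine. Match the downstream strains and their doses across treatments. Measure all ten compounds in both kinds of control, using a method that detects far less than the background.

Then sort the products, taking M as the candidate mean and B as the mean without a CYP79.

- If the product is absent from the no-CYP79 control, or M dwarfs B, use M − B.
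- If M is modestly but significantly higher, adding the enzyme increases that product, because suppression could only lower it. Give the contribution as M − B to M.
- If M is indistinguishable from B or below it, give max(0, M − B) to M. A peak at background level is unresolved, as it could belong wholly to the plant or wholly to your enzyme.

These ranges leave out sampling error and assume the enzyme doesn't increase what the host makes.

Your choice of downstream genes matters too. CYP79C2, for example, gives roughly two to five times more of its main products with the aromatic core pathway than with the aliphatic one, so trying both may reveal more products. Test chain elongation genes separately if you use them.

For the table, put the pathway in the heading and use three unsubtracted columns: candidate, no CYP79, and the other active CYP79. For any unresolved substrate that your conclusions depend on, start by giving microsomes that amino acid alone and looking for its oxime.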